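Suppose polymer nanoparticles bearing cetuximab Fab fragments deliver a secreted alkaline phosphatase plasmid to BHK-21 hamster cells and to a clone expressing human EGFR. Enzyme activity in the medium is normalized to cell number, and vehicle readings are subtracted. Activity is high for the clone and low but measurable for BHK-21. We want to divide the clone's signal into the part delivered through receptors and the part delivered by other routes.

Each signal is a sum over entry routes. Let H represent human EGFR, E endogenous hamster EGFR, and N nonspecific uptake. Assuming the routes add, the unblocked signals are:

U(clone) = H + E + N

U(parent) = E′ + N′

Even if the lines match in E and N, their difference gives only H, and the supposed background is E + N. We cannot set E to zero merely because cetuximab misses mouse EGFR.

Now add free cetuximab an hour before the particles and maintain it at a concentration giving maximal inhibition. This removes both receptor terms, leaving B(clone) = N and B(parent) = N′. Therefore:

U(clone) − B(clone) = H + E

U(parent) − B(parent) = E′

Parental subtraction understates receptor delivery by the fraction E/(H + E), which is trivial when E is about 1% of H. However, it overstates background by the factor 1 + E/N, which is roughly tenfold if N is a tenth of E.

Evidence for E is slim, and polymers may have a large N, so measure both. Verify that an isotype antibody does not inhibit, and confirm E′ by knockout.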